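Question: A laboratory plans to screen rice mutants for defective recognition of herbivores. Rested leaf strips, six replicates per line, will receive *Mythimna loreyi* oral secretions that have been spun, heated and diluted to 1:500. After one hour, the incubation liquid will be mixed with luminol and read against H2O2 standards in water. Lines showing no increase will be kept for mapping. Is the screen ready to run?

Model answer: The samples and standards reach the detector in different liquids, one containing a barely processed biological fluid. Extra constituents can inhibit a detection reaction, so that quantities are understated and modest positives vanish. Rapid Nanopore library preparation offers a reported example: adding more DNA extract can worsen the result, apparently because its buffer enters the reaction too.

In this screen, secretion enters the luminol reaction along with the plant's peroxide. The error is downward, which is exactly the phenotype being selected, so normal lines would be sent for mapping.

The screen is therefore not ready. Crude *M. loreyi* secretions suppress chemiluminescence at 1:500 and can leave responding rice strips with no detectable increase. The inhibitor is unidentified but appears to be small, making spinning and heating unlikely remedies, while dilution reduces elicitor and inhibitor together.

The laboratory should dialyze the unheated supernatant in 3.5 kDa tubing, reasonably overnight in cold water with several changes, and use the retained material at 1:100. It should replace the single reading with a baseline and readings at one, three and five hours. Before screening, it should verify that added H2O2 is recovered in the preparation and that wild-type strips respond to it.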